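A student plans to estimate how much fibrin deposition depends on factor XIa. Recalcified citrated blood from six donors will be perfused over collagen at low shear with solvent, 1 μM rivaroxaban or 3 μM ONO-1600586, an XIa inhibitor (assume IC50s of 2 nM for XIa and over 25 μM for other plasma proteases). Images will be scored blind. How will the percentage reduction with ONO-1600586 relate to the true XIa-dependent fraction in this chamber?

The inhibitor must block XIa almost completely while sparing other proteases. At 3 μM it is 1,500 times its XIa IC50, and even 95% plasma binding would leave roughly 99% inhibition. Other proteases would be inhibited by at most about 10%, and probably much less at the free concentration. Neither error is likely to be large.

Citrate removes free calcium but permits contact activation, so collection tubes, waiting time and tubing can generate XIa before perfusion. Collagen, besides capturing platelets, can support contact activation and supplies little tissue factor. These effects could make XIa considerably more important than it is in an injured vessel. However, they are part of the chamber being measured, and the inhibitor also blocks preformed XIa.

The solvent can affect platelets at high concentrations, but a small matched volume is accounted for by the control. Recalcification and dilution are likewise shared across arms. Rivaroxaban is in a separate arm and shows how much of the signal is suppressible through Xa.

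The percentage reduction relative to solvent should therefore closely approximate the true XIa-dependent fraction of fibrin deposition in this chamber, at the chosen shear and endpoint. It should not be taken as the fraction in vivo.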